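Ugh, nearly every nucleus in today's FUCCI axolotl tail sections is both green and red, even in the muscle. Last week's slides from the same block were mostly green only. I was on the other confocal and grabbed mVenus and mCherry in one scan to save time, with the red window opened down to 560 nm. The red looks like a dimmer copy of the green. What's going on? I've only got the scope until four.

This is almost certainly mVenus bleeding into your red channel. Its emission tail runs well past 560 nm, so a simultaneous scan gives you a dim red copy of every green nucleus, even in muscle that shouldn't be cycling.

Switch to sequential scanning, with 514 nm (or 488 nm) for mVenus, collecting about 520 to 550 nm, and 561 or 594 nm for mCherry, collecting about 605 to 670 nm. Make sure each laser is off during the other's track. Switching between lines is usually quickest.

To confirm it first, take two minutes on a patch of muscle with your current settings and turn off the mCherry laser. If the red copy stays, it's bleed-through. After the fix, muscle should be mostly green only again, with some nuclei in the epidermis or regenerate red only. If the copy survives sequential scanning, check that the mVenus laser really is off in the red track, then try one of last week's slides to separate a scope problem from a slide problem.

Spend the remaining time reimaging, starting with the sections you need most and saving the settings for next time. I wouldn't score double positives from the earlier scans. If you can't redo them all, image a green-only region with the old settings before four, so you can measure the bleed-through fraction and subtract it from unsaturated images.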